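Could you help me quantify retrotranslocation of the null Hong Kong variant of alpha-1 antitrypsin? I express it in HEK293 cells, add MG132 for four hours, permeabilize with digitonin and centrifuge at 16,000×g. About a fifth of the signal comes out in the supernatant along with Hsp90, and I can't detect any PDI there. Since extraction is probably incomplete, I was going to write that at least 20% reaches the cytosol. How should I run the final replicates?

Treat that 20% as an upper bound on the free protein you extracted. Small transport vesicles and membrane fragments stay suspended at 16,000×g, carrying antitrypsin that never crossed a membrane. PDI largely stays in the ER, so its absence does not exclude them. They could explain little of your band or all of it. The evidence is qualitative and from one cell line, so measure their share yourself.

1. Permeabilize about two million cells in 100 µl of isotonic buffer with 0.01% digitonin for 10 minutes on ice.
2. Centrifuge at 16,000×g for 10 minutes at 4°C. Keep the pellet and a sample of supernatant.
3. Centrifuge the rest at 100,000×g for 30 minutes at 4°C, and keep both fractions. This is the most important addition.
4. Blot everything. The final supernatant should retain Hsp90 and lack PDI, BiP and the vesicle marker ERGIC-53.
5. Digest portions of both supernatants with trypsin, starting at 0.3 mg/ml for one hour at 4°C, with and without Triton X-100. Free protein disappears either way, while enclosed protein disappears only with detergent. For an independent check, immunodeplete without detergent alongside an irrelevant antibody.
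6. Correct for cell equivalents and calculate soluble cytosolic fraction = final supernatant / (final supernatant + both pellets).

Antitrypsin that pellets at high speed and needs detergent for digestion is inside vesicles. The formula does not count aggregates or surface-bound protein as cytosolic, so examine both pellets by protease protection and flotation if those matter to you.

Because you used MG132, describe the result as accumulation under proteasome inhibition, which is different from normal flux. Before calling it retrotranslocation, show that the free protein once entered the ER, for example through signal peptide cleavage or glycan addition and removal.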